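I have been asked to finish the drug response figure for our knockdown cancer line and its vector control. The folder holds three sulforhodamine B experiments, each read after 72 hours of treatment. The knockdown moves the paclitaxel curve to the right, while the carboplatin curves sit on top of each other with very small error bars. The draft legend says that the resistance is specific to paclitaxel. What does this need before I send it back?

The carboplatin negative rests entirely on day three. This drug acts slowly, so my stain may be counting doomed cells as survivors, hiding even tenfold resistance. Small error bars cannot expose that bias, and paclitaxel validates the timing only for itself. Evidence for such masking is thin, so I will check directly: parallel 72- and 120-hour exposures, three independent times, with untreated wells still growing at the end. At each time I will divide the knockdown IC50 by the control IC50. Meanwhile, my legend reads, "No carboplatin difference was detected at 72 hours; longer exposures were not tested."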